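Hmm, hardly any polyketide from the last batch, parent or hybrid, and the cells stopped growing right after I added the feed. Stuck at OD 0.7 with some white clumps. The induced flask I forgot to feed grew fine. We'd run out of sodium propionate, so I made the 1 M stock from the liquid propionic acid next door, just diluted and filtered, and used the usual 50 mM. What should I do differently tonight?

Neutralise the stock tonight. Almost certainly, 50 mM free propionic acid dropped the medium's pH, and the undissociated acid entered the cells and stopped growth. The clumps were probably precipitated protein or aggregated cells, and your unfed flask clears induction as the cause.

For 100 mL of 1 M stock, add 7.5 mL of propionic acid to about 60 mL of water in a fume hood, wearing gloves and eye protection. Stir on ice and slowly add 5 M NaOH. It will take close to 20 mL, but go dropwise after 18 because the pH climbs sharply near the end. Adjust to pH 7 at room temperature, make up to volume and filter sterilise. That gives you sodium propionate, ready to use at your usual 50 mM.

Before feeding, add 0.5 mL to 9.5 mL of spare medium and check that the pH stays near 7. If any failed culture remains, check that too, as a clearly acidic reading would confirm the diagnosis.

Start from a fresh starter rather than trying to rescue the stalled flasks, and include a fed parent and an unfed control. The OD should still be climbing two or three hours after feeding, though slowly if you induce cold. If the fed cells stall even at neutral pH, drop to 10 to 20 mM until new sodium propionate arrives.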